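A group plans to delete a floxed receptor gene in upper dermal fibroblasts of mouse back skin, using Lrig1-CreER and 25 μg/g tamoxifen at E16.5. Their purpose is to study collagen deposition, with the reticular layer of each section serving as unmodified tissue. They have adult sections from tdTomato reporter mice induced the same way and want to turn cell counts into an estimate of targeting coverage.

Most people would first subtract the reticular labelled fraction from the papillary one, treating it as background. Following the origin of the label shows why that fails.

Suppose a share w of an adult compartment descends from embryonic cells with strong Lrig1 expression. Let those cells recombine with probability p, and the remainder with average probability q. Ignoring leak, the expected labelled fraction is

F = wp + (1 − w)q.

With p above zero, reticular F vanishes only if w and q are both zero. Cell mixing could raise w, and recombination in weak expressers could raise q. Which occurs is unresolved, but either makes deep label more visible as induction improves. In practice, sparse induction reveals mainly arrector pili and dermal papilla. Efficient induction adds papillary dermis, numerous sheath cells, reticular fibroblasts and scattered Sca1+ cells in mostly negative fat. Subtraction thus removes real recombination, and the supposedly unmodified layer may contain mutant cells.

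The procedure follows from this.

1. Since dose alone fixes neither probability, measure efficiency in a pilot litter.
2. Since F varies by location, estimate it per compartment and animal as reporter-positive PDGFRα+ cells over all PDGFRα+ cells. Keep sheath apart from interfollicular dermis, and adipocytes apart from stroma.
3. Since reticular label is expected, keep those animals and estimate leak from uninduced mice.
4. Since markers change, identify adult deep cells with Sca1. Dlk1 protein disappears, and CD26 shifts from neonatal papillary to most adult reticular fibroblasts. Match hair stage, because Lrig1 expression expands greatly in anagen.
5. Since territories overlap, support lineage claims with E16.5 Dlk1-CreER tracing, which should stay deep in adult telogen. Use identically induced controls, with intact receptor alleles for the deletion and vehicle for any drug.

The pattern rests on limited adult histology without a controlled dose series. Measure reticular F yourself, especially in pups or mutants, and verify receptor deletion directly.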